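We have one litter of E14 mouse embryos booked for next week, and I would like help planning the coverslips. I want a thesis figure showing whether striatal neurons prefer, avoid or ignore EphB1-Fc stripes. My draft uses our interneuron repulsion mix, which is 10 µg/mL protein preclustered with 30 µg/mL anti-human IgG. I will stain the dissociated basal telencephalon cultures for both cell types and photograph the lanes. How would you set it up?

Split your coverslips between that mix and 50 µg/mL EphB1-Fc with 80 µg/mL antibody. Interneurons avoid both, but striatal neurons lie evenly on the weaker one and collect on the stronger, so your draft would make responsive cells appear to ignore the cue. Prepare Fc-only stripes for each mix, matching molarity and antibody. Count the cell types separately and adjust for lane area. Provided the controls stay even, show both coatings in your figure, and describe any striatal enrichment as accumulation, since fixed positions cannot show that cells stopped.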